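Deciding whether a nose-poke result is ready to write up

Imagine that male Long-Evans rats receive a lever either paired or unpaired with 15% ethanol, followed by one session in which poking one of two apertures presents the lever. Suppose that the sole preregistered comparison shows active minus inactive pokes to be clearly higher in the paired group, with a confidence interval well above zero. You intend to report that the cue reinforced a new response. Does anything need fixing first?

No. The trouble with a single session arises when it shows no preference and someone concludes that the cue is ineffective. With an ethanol-paired lever in these rats, an initial test can miss the effect despite brief aperture habituation, with preference seen only among sign-trackers and only on certain later days. That is why about four daily tests are normally planned, whereas one commonly serves for food cues.

Here, the comparison you committed to has already detected the effect. It uses the right measure, since subtracting inactive pokes accounts for indiscriminate poking, and the unpaired group ties the preference to the lever's association with ethanol. Whatever causes early misses, they give no reason to discard a clear positive.

Outcomes vary from one laboratory to another, so timing has to be checked locally. Your group difference and its interval supply that check for this cohort.

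Present the estimate and confidence interval, state that they come from one session, and report conditioned reinforcement as intended.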